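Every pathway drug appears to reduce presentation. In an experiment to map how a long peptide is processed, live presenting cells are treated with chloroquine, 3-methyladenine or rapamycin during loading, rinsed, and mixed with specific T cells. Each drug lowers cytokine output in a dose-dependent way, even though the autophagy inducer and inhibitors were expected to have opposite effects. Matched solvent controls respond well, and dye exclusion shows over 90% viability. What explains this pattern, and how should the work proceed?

The likeliest explanation is general suppression of the assay. Even after washing, all three drugs can lower responses to a minimal epitope that needs no processing, so a fall alone says little about the pathway.

One possible route is that the drugs are reaching the T cells. Chloroquine accumulates in acidic compartments and leaks back out, while rapamycin resists washing and acts at nanomolar concentrations. 3-Methyladenine washes out more readily, but at millimolar doses it inhibits PI3K signalling broadly. Solvent controls and dye exclusion detect none of this.

The other is a general loss of presenting cell function, such as reduced uptake, surface MHC or costimulation. Normal uptake and MHC do not exclude suppression, particularly with rapamycin. Some inhibition may also be real: chloroquine blocks endosomal proteolysis independently of autophagy, and rapamycin reduces translation, so opposite effects were never guaranteed.

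One experiment should separate these. Treat cells with each drug at each dose and load for about four hours with either long peptide or the minimal epitope, titrated to similar, subsaturating responses, since excess peptide can hide suppression. Keep half live. Fix the rest in 0.5% paraformaldehyde for ten minutes, quench with 0.1 M glycine and wash three times. Separately, incubate treated, rinsed cells in fresh medium for four hours and transfer that supernatant to T cells stimulated with anti-CD3/CD28.

Suppressive supernatant, with inhibition that disappears after fixation, indicates carryover. If both peptides remain inhibited on fixed cells, check surface MHC and CD86, then lower the dose or shorten exposure. A proportionally greater loss of the long peptide response supports an effect on uptake or processing, which a labelled peptide can help distinguish. Compare each arm with its own solvent control, because fixation lowers the signal.

For the mapping itself, use fixed cells and only doses that spare the minimal epitope response. Include cells fixed before loading, in serum-free medium, since presentation by these means the long peptide needs no internal processing. Then test the route with leupeptin or E-64d for endosomal proteases and, for a class I epitope, epoxomicin or TAP deficiency. Any claim about autophagy should rest on ATG7 or FIP200 depletion, and genetics is also the best fallback if fixation abolishes the response.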